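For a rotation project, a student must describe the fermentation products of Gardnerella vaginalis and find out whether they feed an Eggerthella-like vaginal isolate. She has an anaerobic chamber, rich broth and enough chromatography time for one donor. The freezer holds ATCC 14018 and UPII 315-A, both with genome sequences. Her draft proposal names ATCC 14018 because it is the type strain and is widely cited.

**1. Which donor should she use, and why?**

She should use UPII 315-A, which shares the formate secretion seen in other Gardnerella. ATCC 14018 makes no detectable formate and carries a premature stop codon in the pyruvate formate-lyase gene, the probable though unconfirmed explanation. Choosing it would drop a product from her profile and could hide cross-feeding, because her recipient may consume formate.

**2. Would a homology hit and healthy growth be enough to approve a donor?**

They would not. Broken genes still match in searches, and cells can grow well without this pathway. She must check that her exact strain has complete reading frames for the enzyme and its activator. She should then confirm secretion in triplicate after about 48 anaerobic hours, subtracting sterile broth. Type status is only a tiebreaker.

**3. What would demonstrate feeding?**

Formate should fall in inoculated spent medium relative to a mock-inoculated control over roughly five days. Higher viable counts with 20 mM formate than without would separately show a benefit. Neither result establishes what happens in the host.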